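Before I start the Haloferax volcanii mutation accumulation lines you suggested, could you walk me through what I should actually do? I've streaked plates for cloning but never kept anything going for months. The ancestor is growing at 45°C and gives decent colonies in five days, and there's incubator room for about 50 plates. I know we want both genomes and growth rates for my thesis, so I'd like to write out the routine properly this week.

I'd run 40 lines, one per plate, transferring weekly for about 30 weeks. Seven days keeps the schedule simple and lets slow colonies appear. Grow one ancestral colony, freeze several vials at -80°C in about 20% glycerol made with salt water, save a pellet for sequencing, and plate it to found your numbered lines.

Before each streak, mark a spot where you expect single colonies. Next week, take the isolated colony nearest that mark, however small, so you aren't selecting for health. Lift the whole colony, rim included, vortex it in 1 mL of 18% salt water until no clumps remain, and promptly streak from that. Plain water or PBS lyses the cells. Always picking the edge can favor fast growers, and the center slower, stress-tolerant cells. How much this matters in Haloferax is uncertain, but mixing is a cheap precaution.

Keep the Hv-YPC recipe constant, bag plates against drying at 45°C, and shuffle their positions. Hold the previous plates at room temperature as backups, logging every use, and freeze all lines every five transfers.

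At the start, middle and end, plate dilutions of several of these suspensions. Log2 of cells per colony gives generations per transfer, probably around 25.

Finally, sequence the ancestor and lines at about 100-fold coverage, allowing for mixed calls because Haloferax is polyploid. Revive everything together, preculture identically, and measure at least three growth curves per line, with the ancestor in every run.

Expect few mutations, perhaps around one per line. If you need more, streak two lines per divided plate. Try two practice transfers first to find a dilution that reliably gives isolated colonies.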